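Subtracting a drug-treated response from an untreated one credits everything the drug does to its intended target.

Ivermectin, for example, silences mouse neurons engineered to carry a channel that it opens. At high doses it also keeps mice awake when they have no working channel. Comparison with vehicle alone can therefore make the neurons seem to promote sleep.

Likewise, DAPT is used to ask whether a response in blood vessel cells needs Notch signalling. When the stimulus is the channel activator Yoda1, DAPT can also weaken the initial calcium entry, by an unknown route, and Notch gets credit for that loss too.

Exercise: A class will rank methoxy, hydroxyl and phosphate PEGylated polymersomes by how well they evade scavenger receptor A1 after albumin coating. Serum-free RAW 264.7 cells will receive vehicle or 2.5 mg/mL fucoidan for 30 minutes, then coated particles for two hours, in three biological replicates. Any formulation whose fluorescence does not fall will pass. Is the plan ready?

Solution: The ranking rests on drug versus vehicle, which cannot separate two actions on one readout. Fucoidan corresponds to ivermectin or DAPT, and uptake to sleep or the vessel cells' response. The direction, however, has to be learned from this system. Those drugs exaggerate their targets' roles, whereas fucoidan can hide its target's, letting a recognised particle pass.

Under these conditions, saturating fucoidan increases uptake of protein-free polymersomes with all three surfaces. Nobody knows why. The plan therefore needs bare particles of each chemistry, with and without fucoidan, on washed cells in serum-free medium. Subtract cell-only background, and divide median fluorescence with fucoidan by that with vehicle in each replicate. A rise for bare particles with a fall for coated ones supports recognition, while similar rises give no evidence of it. If bare uptake rises and coated uptake is flat, withhold the pass until a knockdown or blocking antibody has tested for masked blockade.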